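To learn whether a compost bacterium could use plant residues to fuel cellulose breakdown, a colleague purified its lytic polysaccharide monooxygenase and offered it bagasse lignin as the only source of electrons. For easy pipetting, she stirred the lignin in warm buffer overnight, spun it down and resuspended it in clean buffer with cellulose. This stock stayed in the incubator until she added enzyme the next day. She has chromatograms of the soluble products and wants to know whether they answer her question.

They cannot support a negative answer, because two preparation steps could each have suppressed activity. Changing the buffer discarded the soluble phenolics that apparently connect solid lignin to the enzyme, and the remaining pellet may sustain only trace oxidation. Keeping the liquid would not necessarily have rescued the assay, either. For reasons still unclear, a day of warmth can make even a complete lignin and cellulose mixture less productive.

The essential correction is to let fresh lignin meet cellulose and enzyme at the same time.

1. Replace the stock with individually weighed dry portions, neither soaked nor rinsed. Given a choice, take a low-molecular-weight lignin rich in free phenolic groups.
2. Wait until all components are ready, rescheduling the full setup if necessary.
3. For each 1 mL reaction, bring together 10 mg lignin, 20 mg phosphoric acid swollen cellulose, buffer and 0.5 mg enzyme. Work at a quick, uniform pace, and keep both phases.
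4. Shake for 24 hours. Adapt the starting conditions of pH 5 and 50 °C to the bacterial protein.
5. Read oxidized sugars by anion-exchange chromatography against enzyme-free and donor-free blanks. Include 1 mM ascorbate as a reference, expecting stronger signals and some peaks peculiar to it.
6. To find where the donor activity resides, assay whole lignin, its extract and its washed solid separately.

The timing advice rests on limited work with a fungal enzyme, and not all laboratories see the same behavior. She should verify it for her bacterium by comparing replicates of a stored, unwashed mixture with freshly assembled ones, allowing equal time with enzyme. Storage is acceptable only when the stored blank-corrected peak area divided by the fresh one is around one or greater. If she later supplies hydrogen peroxide or a second reductant, the penalty may no longer apply.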